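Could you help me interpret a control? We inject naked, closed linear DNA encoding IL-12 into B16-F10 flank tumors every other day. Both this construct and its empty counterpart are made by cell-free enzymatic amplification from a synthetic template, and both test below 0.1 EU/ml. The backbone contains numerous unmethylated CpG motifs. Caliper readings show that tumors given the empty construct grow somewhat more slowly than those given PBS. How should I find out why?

The usual first move is to test whether the CpG motifs are responsible, and that is the right move here.

It would be premature with plasmid harvested from bacteria. Such preparations can carry immunostimulants that survive an endotoxin-free kit and escape the Limulus assay, so they should be extracted with Triton X-114 before anyone blames the sequence. Your DNA was amplified outside cells from a synthetic template. There was no bacterial lysate to purify it from, so you can go straight to the DNA itself.

1. Make a CpG-depleted empty construct of similar length by the same process.
2. Randomize tumor-bearing mice to PBS, the original empty construct, or the depleted version, matching DNA dose, volume, and schedule.
3. Compare whole growth curves, since a modest delay may leave survival unchanged.

If depletion removes the delay, CpG sensing is the likely explanation, which you can confirm in TLR9-deficient hosts. If the delay remains, consider cytosolic DNA sensing. Either way, judge the IL-12 construct against its matching empty backbone.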